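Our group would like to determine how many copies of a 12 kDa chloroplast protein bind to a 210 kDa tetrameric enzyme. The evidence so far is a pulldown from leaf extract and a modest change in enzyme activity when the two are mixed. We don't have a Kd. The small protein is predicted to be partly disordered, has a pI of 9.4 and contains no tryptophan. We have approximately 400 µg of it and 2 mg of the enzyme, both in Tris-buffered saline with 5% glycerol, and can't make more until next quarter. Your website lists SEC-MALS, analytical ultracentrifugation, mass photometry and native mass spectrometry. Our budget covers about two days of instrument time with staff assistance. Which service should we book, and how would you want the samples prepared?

I would book analytical ultracentrifugation, specifically a sedimentation velocity titration. The proteins stay together at known concentrations throughout, which suits a potentially weak interaction, and you can estimate both copy number and Kd.

Each copy adds only about 6% to the mass and a disordered partner adds drag, so the most reliable count comes from labeling the small protein and measuring how much sediments with the enzyme.

1. Send us both sequences. Without tryptophan, A280 will be weak, so quantify the small protein by amino acid analysis or A205 in a compatible buffer.
2. Label about 150 µg with roughly one visible dye per molecule, using a maleimide if there is a dispensable cysteine, or otherwise an NHS ester near pH 7 in Tris-free buffer. Remove free dye, measure the labeling ratio and confirm that it still affects enzyme activity.
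3. Dialyze both proteins against 20 mM HEPES, pH 7.5, 150 mM NaCl and any essential cofactors, using a 3.5 kDa membrane. Your basic protein may bind through charge, which even modest salt can screen, so also dialyze a portion of each with only 5 mM NaCl and check for precipitation. Omit glycerol if a test aliquot tolerates that, and bring 20 mL of each dialysate.
4. On day one, run each protein alone, plus 1 µM tetramer with 1, 2, 4 and 8 µM partner. At 400 µL per cell, the mixtures use about 340 µg of enzyme and 72 µg of partner. Add one low-salt cell with 2 µM partner. Start at 40,000 rpm and 20 °C, recording interference and dye absorbance.
5. On day two, extend toward saturation, including unlabeled partner as a competition control. Without a plateau, the copy number is only a lower limit. Use low salt if binding needs it, but confirm that count by mass spectrometry, since low salt distorts sedimentation and encourages nonspecific binding.

Native mass spectrometry is the best fallback, and preferable if labeling disrupts binding. Reserve 30 µg of partner and 100 µg of enzyme for exchange into ammonium acetate, starting near 5 mM if binding is salt sensitive. It resolves individual copies, although weak complexes can dissociate and nonspecific adducts can form. SEC-MALS and mass photometry both dilute the complex and would struggle with such small mass increments.

Use low-binding tubes, and check beforehand whether binding needs a particular redox state or metabolite, as chloroplast regulators often do.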